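Dear colleague,

Any treatment, given hard or long enough, can damage the thing that reports its effect. Mouse cerebellar interneurons given a calcium indicator gene glow within days, but can degenerate within two weeks, for reasons unknown. Wait the customary three weeks for good expression, and you miss the healthy cells.

Yeast tolerate sorbitol, yet many die when mating pheromone accompanies it, again unexplained. The dead stop making fluorescent reporters and seem to have shut off a pathway. Each exposure exceeds what the cells can bear.

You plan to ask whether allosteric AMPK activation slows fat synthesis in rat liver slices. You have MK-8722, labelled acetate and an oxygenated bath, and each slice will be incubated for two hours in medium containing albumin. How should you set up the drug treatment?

With tissue to penetrate, you'll be tempted to overshoot too. Your likely casualties are mitochondria, so the survival checks that suit neurons and yeast won't suffice. In muscle cells, 10 µM hinders respiration, which can switch on AMPK through AMP. I suspect slices could suffer similarly, and you would credit allostery with too much suppression.

Try 0.1 to 10 µM in your actual bath, with phenformin to show what energy stress looks like. Keep the lowest concentration that strongly phosphorylates the substrates ACC and raptor, and be wary once AMPK's own Thr172 phosphorylation rises. If slices are scarce, start near 1 µM, and don't multiply by ten for albumin binding you haven't measured.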